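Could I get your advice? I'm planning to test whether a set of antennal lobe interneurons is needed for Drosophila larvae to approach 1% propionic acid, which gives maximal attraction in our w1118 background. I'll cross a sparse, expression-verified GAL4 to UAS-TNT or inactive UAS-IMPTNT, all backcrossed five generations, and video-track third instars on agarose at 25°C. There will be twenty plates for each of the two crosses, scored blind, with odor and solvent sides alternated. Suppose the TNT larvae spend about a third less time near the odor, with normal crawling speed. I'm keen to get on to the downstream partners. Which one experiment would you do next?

Before choosing, I would consider how securely that one-third reduction belongs to your interneurons. General sluggishness is an unlikely cause, given normal crawling speed. A lopsided arena or scoring bias is covered by alternating sides and working blind, and five backcrosses should remove most unlinked background differences. Nor does the partial effect trouble me, since a maximally attractive dose may well recruit parallel olfactory pathways. A dilution series would refine the finding, but it can wait.

What remains is that only one of your crosses carries active toxin, and you never test that transgene without the driver. UAS constructs can express weakly on their own, depending on where they are inserted. Because the tetanus light chain is an enzyme, a little of it in sensory or other neurons could cleave enough synaptobrevin to blunt chemotaxis while sparing crawling. IMPTNT cannot reveal this, because any leak of the inactive protein is harmless. Verifying the GAL4 pattern says nothing about expression that needs no GAL4, and backcrossing carries the insertion and its neighbouring DNA along with it. You could therefore get exactly your result even if these interneurons play no part, and every downstream experiment would inherit the mistake.

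So my next experiment would be the same assay with UAS-TNT and UAS-IMPTNT each crossed to your w1118 stock, run alongside the original two crosses at twenty plates apiece. The comparison that matters is whether the gap between active and inactive toxin is larger when GAL4 is present. If the driverless larvae show a similar gap, the phenotype comes from the effector line. If the gap appears only with the driver, or clearly widens, you can say these neurons contribute to attraction.

I think your interpretation is more likely than not to hold, but leak is a real enough risk to justify one round of crosses before you start on the partners.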